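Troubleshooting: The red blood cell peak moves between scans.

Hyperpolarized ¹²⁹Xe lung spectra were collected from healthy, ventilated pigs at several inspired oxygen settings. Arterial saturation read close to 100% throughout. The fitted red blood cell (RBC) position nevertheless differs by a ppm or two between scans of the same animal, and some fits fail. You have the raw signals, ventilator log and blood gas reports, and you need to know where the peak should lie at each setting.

The likely cause is the oxygen itself. In human blood, the RBC shift rises with saturation, which suggests a plateau once hemoglobin is full. In pigs, it falls as oxygenation rises and appears to keep falling after arterial saturation. Calibrate it within pigs against arterial oxygen pressure (PaO₂).

1. Estimate the expected position. Between about 180 and 390 mmHg, use RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm. Going from 40% to 100% oxygen should lower it roughly 2 ppm. At 3 T, also expect about 10 Hz more RBC linewidth and a 20% higher RBC-to-membrane ratio.

2. Check the acquisition. Keep lung inflation constant, wait about 20 minutes at each setting, and measure PaO₂ just before scanning. Randomize the order or return to baseline, and leave gadolinium until afterward.

3. Refit in the time domain with Lorentzian gas and RBC lines and a Voigt membrane line. Take starting values from your averaged spectrum, because human bounds can exclude the pig peak.

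4. Report the RBC-membrane separation with the gas-referenced shifts. A real response narrows the separation as oxygen rises, while the membrane peak, near 197 ppm, moves only about 0.1 ppm. If both peaks move equally, suspect the reference.

5. Regress the shift on measured PaO₂, since saturation cannot distinguish these scans. Add intermediate settings to test curvature, and try shift = a − b × ln(PaO₂) if the range includes hypoxia.

6. When predicting PaO₂ from spectra, keep linewidth and its interaction with shift only if they help in held-out animals. Compare matching lobes, because both measurements vary regionally.

The evidence behind these estimates is thin, so confirm that your peak returns when baseline oxygen is restored. Regional oxygen maps remain unvalidated, and the calibration should not be applied to humans, other species or diseased lungs.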